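You might think that the least stunted plants in a fungus-infected tray are the most resistant. In Arabidopsis with Verticillium, they can be the most heavily colonised. The link is probably speed of development, since slow families tend to be both more stunted and less invaded. Choose by appearance, and you may breed for susceptibility.

Now take software that predicts which proteins bind each other. Proteins bind copies of themselves far more often than they bind any given stranger. A program fond of guessing self-pairs can therefore top the accuracy table while finding hardly any new partners. Both rankings reward something that nobody meant to reward. Keep that in mind as we visit a hospital.

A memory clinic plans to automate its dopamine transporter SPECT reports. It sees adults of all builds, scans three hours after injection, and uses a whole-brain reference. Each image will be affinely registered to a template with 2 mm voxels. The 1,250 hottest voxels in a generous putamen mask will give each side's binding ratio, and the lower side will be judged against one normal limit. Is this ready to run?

Notice that people of different sizes are resized and then sampled by one rule. Whenever such a trait leaks into a score, those who have it get credit for something else. Our fast-growing plant, our self-pair guesser, is the patient with a small head. Her striata come out too large, the count skims their brightest centre, and early disease may pass as normal. Large heads are pushed the other way.

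So it isn't ready. You need one anatomical fact, which no analogy would give you: striatal volume rises only as intracranial volume to the power 0.4. Registration scales everything by its determinant, DET, so registered striata go as DET^0.6. Compute DET from native to template millimetres, and use round(1250 × DET^0.6) voxels, about 1,530 at a typical DET of 1.4. Then rederive the normal limit, because healthy ratios will drop by about a tenth.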